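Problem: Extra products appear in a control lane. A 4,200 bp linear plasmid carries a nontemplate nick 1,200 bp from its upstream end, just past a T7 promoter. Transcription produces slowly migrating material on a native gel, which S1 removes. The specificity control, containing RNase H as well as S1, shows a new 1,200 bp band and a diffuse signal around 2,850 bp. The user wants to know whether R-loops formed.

Likely cause: These are the expected products of R-loops that begin at the nick. The freed nontemplate strand often folds back on itself, apparently through hairpin pairing, and fails to reanneal promptly when the RNA is digested. The template, previously shielded by RNA, becomes an S1 target. Expecting RNase H to prevent cutting is appropriate for intact DNA but can mislead here.

Action: Check the sizes first. The upstream piece ends at the nick, giving 1,200 bp. Losing a gap of roughly 100–200 nucleotides from the remaining 3,000 bp leaves 2,800–2,900 bp. Plenty of full-length DNA should survive.

Repeat with both enzymes added at once, alongside unnicked and untranscribed samples. If nicked, untranscribed DNA breaks appreciably, reduce S1, which can cut opposite a bare nick. Before replacing the RNase H, test whether it eliminates the S9.6 antibody supershift. If it does, it is removing the hybrids.

Limit: Support is qualitative and comes from one GC-skewed sequence, so let these controls decide the interpretation for your insert.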